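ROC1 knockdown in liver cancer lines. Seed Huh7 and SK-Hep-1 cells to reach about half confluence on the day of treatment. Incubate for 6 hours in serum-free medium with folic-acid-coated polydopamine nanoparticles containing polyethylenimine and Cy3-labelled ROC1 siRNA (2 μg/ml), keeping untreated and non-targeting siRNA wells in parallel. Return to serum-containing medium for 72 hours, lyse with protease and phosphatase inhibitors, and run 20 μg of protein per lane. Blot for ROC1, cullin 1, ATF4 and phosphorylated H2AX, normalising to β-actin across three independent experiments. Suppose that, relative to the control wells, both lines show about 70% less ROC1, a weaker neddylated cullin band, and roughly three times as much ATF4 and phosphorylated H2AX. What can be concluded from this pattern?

ROC1, also called RBX1, is the RING subunit of cullin-RING ubiquitin ligases. It recruits the ubiquitin-charged E2 enzyme and also helps attach NEDD8 to the cullin, which activates the ligase. Depleting it should therefore weaken the upper, neddylated cullin 1 band and allow substrates to accumulate. ATF4 is one such substrate, normally cleared by the cullin 1 complex containing β-TrCP. Others include replication licensing factors such as CDT1, whose persistence causes replication stress and H2AX phosphorylation.

Could the delivery itself produce this picture? Polyethylenimine can stress cells, double-stranded RNA can provoke innate responses, and both ATF4 and phosphorylated H2AX respond to many insults. For that to explain the result, though, the non-targeting siRNA wells would have to show the same changes. They receive the same carrier, an RNA duplex and the same six hours without serum, and the differences here are measured relative to the controls, including those wells. Any general effect of delivery is already accounted for. The loss of neddylated cullin is also what removing ROC1 predicts, and general stress would not readily explain it.

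The pattern supports effective, sequence-dependent knockdown of ROC1 in both Huh7 and SK-Hep-1 cells. A 70% fall in protein about three days after treatment means that the particles entered the cells and released functional siRNA into the cytoplasm. The weaker neddylated band indicates that the remaining ROC1 is insufficient to sustain normal cullin 1 activation. The roughly threefold rise in ATF4 fits reduced turnover by that ligase, and the similar rise in phosphorylated H2AX indicates an activated DNA damage response.

Taken across two lines and three independent experiments, the blots show that the formulation silences ROC1 strongly enough to impair cullin neddylation, with the expected downstream stress and damage signalling.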